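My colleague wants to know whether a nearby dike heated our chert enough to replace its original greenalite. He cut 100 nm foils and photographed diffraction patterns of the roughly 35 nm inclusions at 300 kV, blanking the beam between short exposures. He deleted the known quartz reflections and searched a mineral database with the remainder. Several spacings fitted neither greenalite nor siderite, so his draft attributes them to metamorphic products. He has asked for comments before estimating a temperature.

The unmatched spacings cannot yet support heating. These inclusions share the beam path with crystalline quartz, and a beam diffracted by one can diffract again in the other. The resulting spots lie at sums and differences of the two reciprocal lattice vectors. Deleting quartz positions leaves them behind to imitate another mineral.

His care over exposure kept the interference intact. Quartz succumbs to a 300 kV beam more readily than greenalite or siderite, and he should use that difference. After documenting textures, he should take a reference pattern, hold the tilt, and expose the entire selected area at imaging intensity until only a diffuse band near 4 Å remains of the quartz. The selectivity is uncalibrated and may not extend to other minerals, so he should first check that a spare inclusion survives.

Spots caused by double diffraction will leave with the quartz, while true inclusion spots will hold their positions. Any newcomers suggest beam damage. He should then index several grains, viewing plates edge-on. A 7.2 Å basal repeat accompanied by the roughly 23 Å superlattice would show that greenalite remains. The temperature estimate should wait for those identifications.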